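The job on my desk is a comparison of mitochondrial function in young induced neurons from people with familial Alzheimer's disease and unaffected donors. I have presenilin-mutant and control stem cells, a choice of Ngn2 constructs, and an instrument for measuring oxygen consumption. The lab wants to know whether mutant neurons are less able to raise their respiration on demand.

What could make me miss a real difference? The feed is the first candidate, since ordinary B-27 supplies antioxidants that probably relieve the very stress I am looking for. So my principal condition, for controls as well as mutants, will be 2% B-27 minus antioxidants from day 5, refreshed every three days.

Measuring too soon is the second. Adding miR-9/9* and miR-124 can reveal the loss by day 12, while plain Ngn2 neurons may show nothing before day 20. I will choose the microRNA construct without protective Bcl-xL and still test both ages.

I can keep assay glucose at 10 mM. Following oligomycin, FCCP and rotenone with antimycin A, I will subtract residual oxygen consumption and divide maximal by basal respiration. I also want cell counts, maturation staining and CellROX before trusting a low value.

This rests on few lines, and experience differs among labs, so my first run will include matched complete B-27 wells as a check. At most, I can claim that the mutants are vulnerable when antioxidant support is reduced.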